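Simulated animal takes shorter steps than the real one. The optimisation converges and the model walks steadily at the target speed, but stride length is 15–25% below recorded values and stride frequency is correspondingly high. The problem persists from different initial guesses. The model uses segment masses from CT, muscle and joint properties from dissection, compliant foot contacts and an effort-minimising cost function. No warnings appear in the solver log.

My best bet is that the cost function makes quick steps too cheap. First, fix stride length at the recorded value, re-solve and compare costs, joint angles and muscle forces.

- If the gait looks normal and costs little more, revise the objective. Squared activation alone undercharges rapid cycling, so add metabolic cost or an activation-rate penalty, and calculate effort per distance, not per stride.
- If passive forces spike or fibres leave roughly 0.5 to 1.5 times optimal length, retune tendon slack lengths.
- If joints reach their limits, compare those with recorded angles, since living motion can exceed ranges from a few cautiously handled cadavers. Widen them to cover those angles, or by the spread between specimens, and report both runs.
- If muscles saturate at push-off, check strength and tendon compliance.
- If feet slip or sink, increase friction or contact stiffness.

Also check that stride duration isn't at a bound. Failing that, prescribe the recorded frequency and report it as an input.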